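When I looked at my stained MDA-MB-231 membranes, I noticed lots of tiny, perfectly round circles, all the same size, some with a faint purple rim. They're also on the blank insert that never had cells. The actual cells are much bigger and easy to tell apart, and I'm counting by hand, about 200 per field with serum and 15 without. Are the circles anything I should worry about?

No, those are almost certainly the membrane's pores. They're manufactured to a uniform diameter, usually 8 µm for these cells, and a little crystal violet often clings to their edges. Seeing them on the blank confirms that they don't come from your cells.

Keep counting as you are, scoring only objects with a stained cell body and a nucleus. If a pore holds just a purple speck or a thin protrusion, leave it out, and apply that rule to every insert. If the rims are distracting in photographs, an extra rinse or two in water before drying usually fades them.

About 200 cells per field with serum against 15 without is a roughly 13-fold response, so your assay is working well.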